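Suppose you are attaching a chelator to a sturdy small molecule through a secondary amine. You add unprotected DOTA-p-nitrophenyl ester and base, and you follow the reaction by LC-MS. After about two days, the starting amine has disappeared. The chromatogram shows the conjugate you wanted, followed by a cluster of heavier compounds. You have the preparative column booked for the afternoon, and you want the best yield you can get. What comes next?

Stir the mixture at 70 °C for about three hours before it goes near that column, once you have checked that the heavier peaks lie 121, 242 or 363 mass units above the product. Those masses point to your own conjugate with one, two or three p-nitrophenyl groups on its chelator. Heat removes the groups and gives you product, whereas immediate purification throws that material away. Leave the base in while you heat, and use only ligands that tolerate it. Purify when LC-MS shows that the extra peaks have collapsed into the one you want.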